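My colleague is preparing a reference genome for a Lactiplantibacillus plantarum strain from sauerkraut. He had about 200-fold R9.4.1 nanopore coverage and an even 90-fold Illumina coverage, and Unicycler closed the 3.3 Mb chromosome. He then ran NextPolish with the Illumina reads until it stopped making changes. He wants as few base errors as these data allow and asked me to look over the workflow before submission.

I told him to return to the Unicycler output and put medaka ahead of NextPolish. When NextPolish stops editing, it has only exhausted what short reads can fix. A few dozen errors may remain, probably because they sit in places such as repeats, where short reads map ambiguously.

He should run medaka once with the nanopore reads, choosing the model that matches his basecaller. He should then go directly to NextPolish with the Illumina reads, with no Racon in between. One round often suffices, and four is a thorough finish.

He objected that noisy reads would spoil a good assembly. Temporarily they will, taking it from tens of errors to perhaps thousands. However, the new ones are mostly homopolymer indels that NextPolish readily clears, while the long-read repairs persist. He can expect only a handful at the end, and must never submit the medaka intermediate.

The size of the gain is not established for his species. I suggested keeping both final assemblies and examining their disagreements against both read sets, especially in repeats and homopolymers.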